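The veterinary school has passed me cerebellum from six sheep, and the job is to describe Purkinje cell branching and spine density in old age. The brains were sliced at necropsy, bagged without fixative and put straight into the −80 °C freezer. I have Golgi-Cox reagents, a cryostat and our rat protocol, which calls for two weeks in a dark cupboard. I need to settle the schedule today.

The rat protocol assumes fresh brain. These slices will start digesting themselves as they thaw, and in a cupboard many neurons will probably decay before the stain arrives. In frozen human brain, room temperature can cost about three quarters of the stainable neurons. So the jars belong in ice water.

I will chill a solution of 1% each of mercuric chloride, potassium dichromate and potassium chromate, thaw each slice only enough to trim it to 3 mm, and immerse it at once. The sealed jars will stay dark, with the ice topped up, and get fresh chilled solution on days 1, 8, 15, 22 and 28. Filling is slow in the cold, so I will wait until day 30, then give three days in 30% sucrose before sectioning.

The evidence is limited and comes from human tissue, so sheep need a check. I will stain a neighbouring piece from one animal at room temperature and compare somata, spines and Sholl intersections in 100 µm sections. That will also show how much distal dendrite I am giving up.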